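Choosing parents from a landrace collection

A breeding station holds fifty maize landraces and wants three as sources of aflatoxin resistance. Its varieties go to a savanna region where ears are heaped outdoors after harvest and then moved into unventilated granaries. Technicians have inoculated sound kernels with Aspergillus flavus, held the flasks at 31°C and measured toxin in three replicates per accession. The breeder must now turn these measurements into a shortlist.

A ranking obtained at 31°C is provisional. That temperature favours toxin production, which makes it seem the severest test, but the kernel is alive and responds to temperature too. At 35°C its resistance can disappear while the fungus remains highly productive. Evidence for this comes from very few genotypes, so each candidate needs its own test.

Assay the leading accessions concurrently at 31°C and 35°C, adjusting the upper setting to harvest and granary records. Use viable, intact kernels, with equal moisture, one regional isolate and at least three replicates in each of two runs. Resistant and susceptible checks should separate at 31°C, although they may truly converge in the heat. Include killed kernels at both settings, because a toxin increase confined to living kernels suggests failing host resistance.

Analyse log toxin for accession, temperature and their interaction. Score each accession as the larger of its two temperature means, and prefer the smallest scores. If all fail when hot, seek other germplasm. Assess sporulation and wounded kernels separately, and confirm preharvest resistance in the field.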